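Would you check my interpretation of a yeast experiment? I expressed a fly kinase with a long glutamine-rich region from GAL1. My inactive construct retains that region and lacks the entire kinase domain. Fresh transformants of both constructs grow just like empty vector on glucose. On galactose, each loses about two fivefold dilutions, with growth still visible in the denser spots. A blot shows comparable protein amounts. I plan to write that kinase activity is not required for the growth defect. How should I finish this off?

Your reading is sound, and galactose is the right plate to score.

Equal inhibition after induction can mislead when a potent enzyme is compared with a point mutant that retains slight activity. Massive expression can then stop both strains, and their real difference may show only on glucose, where promoter leak is enough for wild type alone to inhibit growth. Your construct has no kinase domain, so it has no residual kinase activity to amplify. The even glucose rows and partial growth on galactose also fit a straightforward comparison.

Finish in the ordinary way. Take independent transformants from selective glucose cultures, match their densities, and confirm the result with the same dilution series. Show glucose as the plating control and score each galactose row against the vector. Two fivefold steps amount to a defect of roughly 25-fold for each protein. Include the blot, and state that the protein inhibits growth when overexpressed even without its kinase domain. Attributing the effect specifically to the glutamine-rich region would require deleting that region too.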